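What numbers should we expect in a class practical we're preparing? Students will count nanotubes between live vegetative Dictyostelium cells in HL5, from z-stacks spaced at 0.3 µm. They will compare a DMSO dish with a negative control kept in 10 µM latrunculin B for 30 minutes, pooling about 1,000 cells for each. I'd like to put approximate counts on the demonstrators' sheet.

Missing tubes above the focal plane is the common fear, but your closely spaced stacks address it.

Look instead at how the negative control got its name. It presumes that when a polymer is broken down, everything associated with it disappears. Cells have more than one kind of framework, so a structure may persist on another, and a treatment that abolishes it in one species can fail in the next.

With Dictyostelium nanotubes, F-actin disruption by latrunculin goes beyond failing. Expect something like 10 tubes in the vehicle sample and 250 in the treated one, possibly because microtubules support them. Your students would probably conclude that the dishes had been swapped.

Relabel latrunculin B as the positive control, and make the negative one 50 µM cytochalasin D. Don't substitute latrunculin A, in which tubes also form at 5 µM. Add a fourth dish containing cytochalasin D plus latrunculin B, because clearing abundant tubes is much more persuasive than clearing rare ones. Equalise DMSO and leave the drugs on during imaging, as the latrunculin effect largely fades within half an hour of washing. The sheet should predict about one tube per hundred cells in vehicle, about 25 in latrunculin B, and none detectable in either dish containing cytochalasin D.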